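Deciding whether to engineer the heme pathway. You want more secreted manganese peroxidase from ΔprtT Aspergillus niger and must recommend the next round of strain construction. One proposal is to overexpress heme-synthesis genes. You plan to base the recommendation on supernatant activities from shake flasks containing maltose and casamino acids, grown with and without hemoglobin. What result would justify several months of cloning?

A hemoglobin response alone cannot justify it. Hemoglobin supplies protein as well as heme, and in a ΔprtT host under these conditions, heme-free soy protein or skim milk produces an equal or larger gain. Adding an albumin control does not rescue the argument. Albumin levels off at around half the activity seen with hemoglobin, leaving a gap that looks like a need for heme.

Findings are not uniform across laboratories, so run this comparison in your own strain before committing.

1. Make soy protein at 50 g/L and autoclave it for 15 minutes at 121 °C. Skim milk, prepared likewise and used at 7.5 g/L, is an alternative.
2. Sterilize hemoglobin with a 0.2 μm filter. Autoclaved hemoglobin yields less than half as much activity and makes a poor benchmark.
3. Prepare hemin fresh and keep it out of the autoclave. Autoclaved hemin gives no benefit in this system.
4. Inoculate three flasks each of plain medium, 2.5 g/L hemoglobin, 5 g/L soy, 500 mg/L hemin, and soy with hemin.
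5. Grow the untransformed host in every medium, since hemoglobin and hemin can register as peroxidase.
6. Measure activity on days two and four, subtract the corresponding host reading, and compare gains over plain medium.

The outcome identifies a useful supplement but leaves the mechanism open. In particular, hemin may fail because it dissolves or enters cells poorly, so its failure does not prove that heme is plentiful.

If no supplement helps, direct the next work toward expression and secretion. If soy trails hemoglobin, produce with the best supplement, and keep heme supply on the list if hemin clearly helps. If soy does as well as hemoglobin or better, switch to soy, add hemin only for a further gain, and postpone the heme-pathway project.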